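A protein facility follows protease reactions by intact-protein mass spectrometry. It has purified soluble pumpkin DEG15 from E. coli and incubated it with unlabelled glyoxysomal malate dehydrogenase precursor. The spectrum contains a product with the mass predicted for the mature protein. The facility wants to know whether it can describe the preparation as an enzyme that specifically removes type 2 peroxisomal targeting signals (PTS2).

Start from how the peak arises. At low conversion, the product formed from a given precursor is roughly:

product ∝ time × (specific enzyme × its rate on that junction + general protease × its rate on that junction).

Evidence from watermelon assigns the first term to the calcium-favoured DEG15 dimer and the second to the monomer. The malate dehydrogenase junction is so susceptible that the second term alone yields mature protein. Even an unrelated protease can cut it correctly, so an exact mass cannot separate the terms. Neither can an inactive mutant, which loses both DEG15 activities.

We therefore need junctions for which the second term is small. Thiolase and glyoxysomal citrate synthase supply them, and the procedure follows.

1. Prepare both precursors, keeping malate dehydrogenase only as an indicator of proteolysis. Clear aggregates at 50,000 × g for 20 minutes.
2. Purify enzyme freshly and inspect it on a gel, because it degrades during storage.
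3. Combine 10 µL each of enzyme and substrate with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Analyse after three hours and overnight at 30°C.
4. Measure buffer-only reactions, inactive-enzyme reactions and mature standards. If available, use plant-derived dimer to establish cleavability and thresholds.
5. Probe general activity separately with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours.

Accept the preparation only if both deciding precursors give discrete mature products missing from the negative controls. Suppression by chelators adds support.

Soluble bacterial enzyme may fail even with calcium and calmodulin. In that event, keep the standard and complement a deg15 knockout plant with peroxisome-targeted constructs, blotting for DEG15 accumulation and for thiolase and malate dehydrogenase maturation. The reaction conditions are not proven to support native processing, so validate them before offering this as a routine service.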